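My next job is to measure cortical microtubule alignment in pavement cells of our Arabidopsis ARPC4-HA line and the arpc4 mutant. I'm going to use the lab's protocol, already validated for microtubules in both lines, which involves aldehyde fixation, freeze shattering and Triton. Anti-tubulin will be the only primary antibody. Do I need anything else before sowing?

These pictures come from antibodies entering cracked cells and binding what fixation has held there. If I were after the HA-tagged complex, I'd expect detergent to wash it out, however well it resists Triton in microsomes, and I'd start with the crosslinker MBS at 400 µM for 20 minutes. But I'm detecting only tubulin, with a procedure known to preserve it in these plants. None of my alignment values depends on ARP2/3 staying in the fixed tissue. I'll sow the seeds and follow the protocol as written.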